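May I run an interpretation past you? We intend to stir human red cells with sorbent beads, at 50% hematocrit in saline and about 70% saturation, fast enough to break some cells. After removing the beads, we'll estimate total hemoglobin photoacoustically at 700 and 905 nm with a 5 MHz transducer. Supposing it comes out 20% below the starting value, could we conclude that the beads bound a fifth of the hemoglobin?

Your procedure can alter both the quantity of absorber and the structure holding it. Structure alone can change a turbid sample's signal, probably by changing how light scatters. With cells breaking during stirring, you would overestimate binding, and might credit completely inert beads.

Under your conditions, apparent hemoglobin tracks intact cells, so about 20% lysis could produce the entire drop with no hemoglobin removed. Assay total hemoglobin independently before and after, using well-mixed, fully lysed, diluted aliquots, and calculate removal from those values. Include a stirred sample without beads to account for losses to the vessel. If the total is unchanged, the photoacoustic drop estimates lysis: take 1 − T/T0, the fractional fall from baseline, and correct it against the same donor's blood–lysate standards.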